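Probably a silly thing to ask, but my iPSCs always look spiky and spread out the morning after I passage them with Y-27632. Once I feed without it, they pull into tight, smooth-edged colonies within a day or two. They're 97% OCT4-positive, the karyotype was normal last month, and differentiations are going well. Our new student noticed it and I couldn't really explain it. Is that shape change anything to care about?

No, that's the normal response to Y-27632, and your cells sound healthy. ROCK normally keeps the actin and myosin network under tension, pulling cells into compact colonies. Inhibiting it relaxes that tension, so they flatten and put out spiky projections. The same relaxation prevents the excessive contraction that kills dissociated iPSCs, which is why you add it. Once you wash it out, tension returns and the edges smooth over.

Carry on as you are, with the usual 10 µM for about 24 hours, and judge morphology a couple of days after removal. I'd only look further if the spikiness persisted beyond that or came with falling OCT4. Photos of the same colony before and after washout would make a handy reference for your student.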